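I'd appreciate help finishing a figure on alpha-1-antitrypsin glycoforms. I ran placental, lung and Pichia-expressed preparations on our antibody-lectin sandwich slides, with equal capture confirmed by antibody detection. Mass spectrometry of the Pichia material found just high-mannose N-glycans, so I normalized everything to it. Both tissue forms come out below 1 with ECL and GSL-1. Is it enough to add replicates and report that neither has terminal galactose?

Hold that conclusion, because your denominator may be strongly positive. Despite their galactose specificity, ECL, GSL-1 and EEL can recognize high-mannose yeast protein. For your two lectins, it can rank above a form that really is galactosylated, so ratios below 1 cannot establish absence. The evidence is scant and other groups' findings vary, so check your raw Pichia intensities against buffer-only spots.

Spend the next slides on digested tissue protein. Prepare β1-4-galactosidase digests for ECL, combined α-galactosidase and α-N-acetylgalactosaminidase digests for GSL-1, and mock digests for both. Confirm removal separately, recheck capture, and choose inputs on the ascending part of a dilution curve.

Plot untreated, mock and digested signals together. Draw each lectin's cutoff three standard deviations above the mean of replicate digested wells, investigating first if those wells remain far above buffer. A positive preparation must cross that line and decline with digestion.

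Add a microvirin panel to reveal high-mannose glycans in all three preparations, and label a form galactosylated only when galactosidase sensitivity or mass spectrometry agrees.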